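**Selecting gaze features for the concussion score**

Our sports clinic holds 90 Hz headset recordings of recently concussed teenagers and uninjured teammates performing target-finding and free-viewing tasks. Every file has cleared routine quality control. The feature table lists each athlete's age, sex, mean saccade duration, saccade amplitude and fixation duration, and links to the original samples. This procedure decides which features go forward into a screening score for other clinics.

A shortlist ranked by raw group separation could produce a score that detects poor tracking and flags healthy athletes whose headsets fit badly. With only about five samples per saccade, a momentary dropout can fragment or hide one, and long saccades are hit most often. Vet each feature within each task first.

1. **Calculate `percent_invalid = 100 × invalid samples / total samples` over each athlete's analyzed period.** Clearing quality control does not make files equivalent. Saccades fill so little time that loss can matter even when most files are missing under 1%.
2. **Compare loss between groups with a rank-sum test, and graph every feature against it.** This reveals imbalance, which can persist after the worst files are discarded.
3. **Fit `feature ~ group + age + sex`.** This supplies the reference estimate. Use one mean per athlete, adding a participant random intercept only for repeated rows.
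4. **Fit `feature ~ group + age + sex + percent_invalid`, leaving loss continuous.** This is the deciding step. Keep the term even if concussion causes the dropouts through squinting or discomfort, because saccades broken by the tracker misrepresent how the eyes moved.
5. **Record both group estimates and the loss slope, all with confidence intervals.** An estimate moving toward zero suggests that loss accounts for some separation, whereas a steady estimate with a wider interval indicates reduced precision. A nonsignificant slope does not justify dropping the term.
6. **Inspect overlap and influence.** No regression can rescue groups with entirely separate loss ranges. If a few files drive the fit, rerun without them or substitute `log(1 + percent_invalid)`.
7. **Advance features that survive to independent validation.** Label the others as unresolved from tracking quality. They may still be real, since worse symptoms can accompany greater loss.

Direct evidence for the fragmentation mechanism is thin, so let the paired fits show how much loss matters on our equipment.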